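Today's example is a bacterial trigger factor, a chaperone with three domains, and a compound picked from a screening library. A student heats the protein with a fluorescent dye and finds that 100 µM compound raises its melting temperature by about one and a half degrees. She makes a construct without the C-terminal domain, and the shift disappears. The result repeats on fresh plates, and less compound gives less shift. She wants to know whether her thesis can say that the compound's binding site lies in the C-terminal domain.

Shifts like hers arise whenever something binds folded protein better than unfolded protein. A pocket can do that, but so can an exposed greasy surface that holds many molecules weakly. Delete that surface and the shift vanishes, even for a detergent. Such sticking is reproducible and dose dependent, so her repeats cannot decide the question.

What she most needs is a detergent control on every construct. She should prepare each at about 7.5 µM, matching buffer and DMSO, and run vehicle, compound, a known ligand, and 100 µM CHAPS. That matches her compound's concentration and is far below where CHAPS forms micelles. She should also add compound on top of saturating known ligand. An extra shift suggests an interaction outside that pocket, though it may be nonspecific.

Next she subtracts the matched reference from each melting temperature and estimates uncertainty from replicates. If CHAPS follows her compound across the constructs, the melts cannot establish a site. Be careful here, because results vary between labs, and detergents can lower melting temperatures as well as raise them. You must check direction and size on your own protein.

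Then she needs independent evidence of saturation. By surface plasmon resonance, she runs twofold dilutions from about 200 µM, solubility permitting, with the known ligand as a positive control. She fits response against concentration C to R = Rmax × C/(Kd + C). For one site, Rmax should not exceed the immobilized protein response times the compound-to-protein molecular weight ratio. She checks stoichiometry by titration calorimetry, subtracting dilution heats and remembering that featureless heats cannot exclude weak binding.

She may assign the domain if binding saturates with plausible stoichiometry and the constructs agree. If the shift resembles the detergent's and nothing saturates, she reports a domain-dependent interaction with no evidence of a specific site over the tested range. The compound might still inhibit the chaperone.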